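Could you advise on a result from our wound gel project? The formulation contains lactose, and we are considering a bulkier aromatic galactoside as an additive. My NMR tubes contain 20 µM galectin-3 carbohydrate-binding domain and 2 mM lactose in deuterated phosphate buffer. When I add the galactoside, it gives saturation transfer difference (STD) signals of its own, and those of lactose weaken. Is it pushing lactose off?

Very probably, and an ordinary competition experiment will test it.

Falling STD becomes ambiguous when the receptor is a fibre assembled from the small molecule being observed. Such fibres have no fixed number of sites, so a newcomer can build more solid and alter exchange. Your tubes, however, contain a fixed amount of soluble protein with one lactose site per domain. There is no network to grow, so you need neither solid fractions nor solid-state spectra.

1. Hold protein, lactose, pH and temperature constant while titrating the galactoside.
2. Irradiate protein resonances well away from both ligands, and use a protein-free tube to exclude direct saturation.
3. At several saturation times, calculate STD = (I₀ − Isat)/I₀ from the reference and saturated intensities of a resolved lactose peak.
4. Fit STD(t) = STDmax[1 − exp(−kt)] and compare the initial slopes, STDmax × k.

A lactose slope that declines steadily with added galactoside supports displacement. As a final check, add excess lactose, which should weaken the galactoside's response in turn.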